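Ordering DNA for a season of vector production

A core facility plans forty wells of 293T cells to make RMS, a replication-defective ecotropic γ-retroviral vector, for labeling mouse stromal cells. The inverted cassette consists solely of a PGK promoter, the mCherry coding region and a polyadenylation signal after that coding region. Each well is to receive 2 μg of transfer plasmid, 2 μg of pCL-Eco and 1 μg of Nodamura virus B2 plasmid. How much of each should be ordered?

B2, a suppressor of RNA interference, raises the titer of inverted RMS vectors across several promoters. It lowers titer in ecotropic Q, another γ-retroviral vector, when 293T cells package an inverted EF-1α cassette with an intron-borne antisense polyadenylation signal just after the promoter. The facility's cassette has no such insert, since its only signal is the ordinary one following the reporter. The usual recipe therefore stands. Multiply each amount by forty, and order at least 80 μg of transfer plasmid, 80 μg of pCL-Eco and 40 μg of B2 plasmid.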